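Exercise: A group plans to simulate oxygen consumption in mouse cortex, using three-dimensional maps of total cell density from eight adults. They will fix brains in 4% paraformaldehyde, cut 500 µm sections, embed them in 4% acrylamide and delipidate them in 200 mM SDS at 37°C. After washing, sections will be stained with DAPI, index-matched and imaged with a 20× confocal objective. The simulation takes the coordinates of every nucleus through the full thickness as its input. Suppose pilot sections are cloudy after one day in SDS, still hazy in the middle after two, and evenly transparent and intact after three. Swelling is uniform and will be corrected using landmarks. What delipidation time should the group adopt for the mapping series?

The pilot gives a clear progression, with cloudy tissue at one day, a hazy center at two, and even transparency without damage at three. The simulation needs every nucleus through 500 µm, so residual haze matters. Lost signal in the middle would become a false region of low oxygen consumption.

Transparency reports light scattering, while the actual measurement is fluorescence from DAPI bound to DNA. The question is therefore whether three days of SDS could remove that signal or let something else imitate it. Detergent can extract lipids and some proteins, which would be a concern for a membrane dye or a sensitive antigen. Genomic DNA is enormous and held within fixed chromatin and the gel, so I expect it to stay in place at 37°C.

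Mitochondrial DNA, RNA and tissue autofluorescence can contribute background, but they should be faint or shaped differently from nuclei. Glial and endothelial nuclei will stain too, which is appropriate for total cell density. Mouse nuclei contain bright chromatin spots that could be counted separately, although that is a segmentation matter which extra clearing would not change.

Residual SDS could interfere with staining, but the protocol includes washing. DAPI is small and should penetrate a delipidated section of this thickness. Swelling would lower apparent density, but it is uniform and the landmarks will correct it. None of these points favors another incubation time.

What remains is that violet excitation weakens with depth more readily than visible transparency suggests. That could hide deep nuclei even in a section that looks clear, and it is easy to examine in the existing pilot material. Stopping at two days would worsen it, while going beyond three has no demonstrated benefit and adds some risk of softening the tissue.

The group should adopt three days for all eight brains. As one check, they should image a stained three-day pilot section through its full thickness and confirm that nuclei remain separable at the center and far surface, with no loss of counts within a cortical layer. I am fairly confident that this duration will serve.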